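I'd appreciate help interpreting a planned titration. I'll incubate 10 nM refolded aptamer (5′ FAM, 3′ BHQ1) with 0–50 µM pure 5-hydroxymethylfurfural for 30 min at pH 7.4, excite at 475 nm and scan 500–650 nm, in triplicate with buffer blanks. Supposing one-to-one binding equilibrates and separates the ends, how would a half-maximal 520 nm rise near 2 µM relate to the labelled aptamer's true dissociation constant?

During the incubation, each aptamer binds and releases HMF while the free ligand concentration barely changes. At half occupancy, only 5 nM is bound out of 2 µM, so depletion shifts the midpoint by about 0.25%. Provided you read at the incubation temperature without dilution, that equilibrium persists during the scan, and the fluorescence rise is proportional to the fraction bound.

HMF fluorescence could in principle mimic opening, but HMF absorbs near 284 nm and has essentially no absorption at 475 or 520 nm. At up to 50 µM, pure material should neither rival the FAM emission nor filter it appreciably. A 50 µM HMF blank would confirm this. FAM is also sensitive to pH, but so little neutral HMF will not shift a buffered solution.

The half-maximal rise therefore gives the labelled aptamer's dissociation constant directly, about 2 µM in that buffer and at that temperature. Fit the blank-corrected signal to F = F0 + ΔF × [HMF]/(Kd + [HMF]), letting the plateau float because 50 µM gives about 96% occupancy. Any energetic cost of separating FAM from BHQ1 is part of this construct's true affinity, although the unlabelled sequence could differ.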